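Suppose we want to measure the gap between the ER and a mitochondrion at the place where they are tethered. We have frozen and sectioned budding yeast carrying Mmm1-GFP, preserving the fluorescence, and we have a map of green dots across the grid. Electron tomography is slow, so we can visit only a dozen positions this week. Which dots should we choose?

Pick the brightest twelve, and you may record a supposed contact with no mitochondrion in it. Mmm1 is anchored in the ER. Tagged at its C terminus, it forms clusters without mitochondria or ERMES partners in about one cell in four, though you should check that frequency in your own strain. Healthy growth and ordinary counts will not warn you, and brightness is no proven guide. So prepare cells with tagged Mdm34 and a matrix marker, and aim where the signals touch. With today's grids, confirm a mitochondrion beside each dot in an electron overview first.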